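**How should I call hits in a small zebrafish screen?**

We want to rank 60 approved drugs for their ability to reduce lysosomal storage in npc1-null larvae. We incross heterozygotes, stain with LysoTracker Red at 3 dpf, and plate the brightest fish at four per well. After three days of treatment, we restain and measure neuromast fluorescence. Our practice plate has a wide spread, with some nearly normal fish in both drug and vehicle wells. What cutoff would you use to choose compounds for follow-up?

**Best answer**

The first thing most people try is a threshold, such as two standard deviations below the vehicle mean. No threshold will help if the wells contain mixed genotypes, and your nearly normal vehicle fish suggest that they do. A well that happens to receive three healthy siblings will look like a hit whatever drug it contains.

If you pick right after staining, that is the likely cause. All the larvae take up dye, and mutants begin only marginally ahead. They become distinct because they stay bright for hours while siblings fade. Genotype the practice fish if you still have them, and set up the screen this way.

1. At 3 dpf, give the larvae and some known wild types two rinses in egg water.
2. Incubate them in 1 µM LysoTracker Red DND-99 for an hour, protected from light, and rinse three times.
3. **Hold them for two hours in egg water without dye**, in the dark at 28.5°C. Stagger batches so that each gets the same wait.
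4. Anesthetize a few at a time in 0.16 mg/ml tricaine and inspect the olfactory placodes in front of the eyes. If the wild types are still lit, replace the water and wait longer.
5. Rinse and plate only fish with strongly fluorescent placodes, which should be about one in four.
6. Include vehicle-treated mutants, wild types and mutants given 2.5 mM 2-hydroxypropyl-β-cyclodextrin as a positive control.
7. Restain at 6 dpf and measure the neuromasts. Expect untreated mutants to be roughly one and a half times as bright as wild types.

Now rank compounds by how far they move the signal toward wild type, and genotype the fish behind every hit. Evidence for the sort's accuracy is thin, so first genotype bright and dim larvae from one clutch. Also, neuromasts touch the bath directly, so a hit does not demonstrate benefit to internal organs.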